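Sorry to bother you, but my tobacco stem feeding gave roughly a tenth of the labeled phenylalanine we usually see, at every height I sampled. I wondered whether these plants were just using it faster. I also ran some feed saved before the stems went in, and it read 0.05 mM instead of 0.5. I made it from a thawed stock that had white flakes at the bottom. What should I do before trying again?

Make a fresh stock, because the weak feed accounts for your result. A tenth of the intended concentration gave a tenth of the usual signal, so there's no reason to suspect faster metabolism. The flakes were almost certainly phenylalanine that came out of solution during freezing, leaving the liquid above depleted.

- Prepare the stock at about 25 to 50 mM in water, comfortably below its room temperature solubility of roughly 160 mM. Warm it gently and vortex until it is completely clear.

- Freeze single-use aliquots. After thawing, warm each to about 37 °C, mix well and check against the light for crystals before pipetting.

- Dilute to 0.5 mM, which is 1 mL of 50 mM stock made up to 100 mL, and measure the feed before cutting any stems. If it still reads low, check the dilution arithmetic, pipette and calibration standard.

- Keep saving feed from each run, since that sample is what solved this one.

If tracer is scarce, you can probably rescue the old stock by warming the whole tube until the flakes dissolve. Measure it afterward, because removing depleted liquid will have left the remainder stronger than its label says. Discard it if it stays cloudy or the material looks fluffy, which suggests microbial growth.

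Record this run as a 0.05 mM feeding and keep it out of your usual comparisons.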